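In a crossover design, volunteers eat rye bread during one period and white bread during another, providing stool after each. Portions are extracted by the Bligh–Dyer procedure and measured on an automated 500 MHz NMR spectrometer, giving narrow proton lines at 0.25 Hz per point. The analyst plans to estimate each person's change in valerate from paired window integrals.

Question 1. Why is pairing insufficient?

Each stool can contribute its own broad background at 1–5 ppm beneath narrow lines, so the extra area need not cancel.

Question 2. How is it removed?

Ultrafilter everything at 3 kDa, or compute z(i) = y(i) − min[y(i−n), …, y(i+n)] for each spectrum y. Subtract the mean of z's signal-free first sixteenth, exclude water, and reintegrate.

Question 3. How is n chosen?

Start with 175 Hz, here 700 points. Test several values, applying to both periods whichever best matches the baselines of ultrafiltered aliquots from each.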